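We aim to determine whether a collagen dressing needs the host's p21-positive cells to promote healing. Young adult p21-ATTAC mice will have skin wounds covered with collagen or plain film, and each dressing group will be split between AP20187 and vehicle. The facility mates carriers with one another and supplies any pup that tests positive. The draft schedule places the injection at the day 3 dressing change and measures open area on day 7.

Pups that merely test positive may carry either one transgene copy or two. If both parents are heterozygous, about two thirds of positive pups have only one. A single dose may leave their target cells alive, probably through insufficient caspase, making the dressing falsely appear independent of those cells.

1. **Establish copy number.** Breeders and pups will undergo genomic qPCR against a reference gene. With a known heterozygote as calibrator, 2^(−ΔΔCt) near two identifies a homozygote.

2. **Fill all four arms with homozygotes.** Required births equal the enrollment target divided by 0.25 for two heterozygous parents, 0.5 for a homozygote and a heterozygote, or 1 for two homozygotes.

3. **Move the injection forward.** AP20187 will be given at 2 mg/kg just before surgery. Existing mRNA lets wound margins produce p21 in roughly 90 minutes to three hours, and their contribution may be over by the dressing change. Day 3 dosing will become a separate cohort. Wild types will also receive drug.

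4. **Measure early.** Daily areas will be expressed as fractions of day 0. The primary contrast will be the collagen benefit under vehicle minus its benefit under drug across days 1–3. Epidermal tongue length in early sections will be secondary.

5. **Verify killing under each dressing.** Sections taken around 24 hours will be stained for p21 protein, because intact skin already holds the transcript. Dermis and epidermis will be scored separately, and conclusions will cover only depleted populations.

6. **Corroborate the finding.** The p21 inhibitor UC2288 will be tested at 10 mg/kg on days 0–2 versus days 3–5.

The copy-number evidence is limited to one line, other laboratories' findings are mixed, and a dressing could shift the timing. We will therefore examine the depletion counts and the late cohort before interpreting the primary contrast.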